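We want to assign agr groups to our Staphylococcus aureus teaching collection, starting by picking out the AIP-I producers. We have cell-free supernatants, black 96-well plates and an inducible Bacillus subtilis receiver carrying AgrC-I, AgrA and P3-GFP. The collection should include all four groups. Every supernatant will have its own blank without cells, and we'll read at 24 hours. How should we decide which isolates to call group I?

Spent medium does fluoresce, but your individual blanks take care of that. I would think harder about identifying a molecule by the response of a receptor that has been moved into another organism. This assumes that the receptor's selectivity moved with it. In a new host, however, something that normally blocks a receptor can stimulate it, and resting activity can crowd the responses together.

For your receiver, this is known to happen. AIP-III inhibits AgrC-I in S. aureus, yet alone at 10 µM it gives about 70% of the cognate response in B. subtilis. The reason is unknown. Basal AgrA activity can also leave even AIP-I at only about twice the vehicle signal. I can't say how strong the effect will be at supernatant concentrations, but calling every bright well group I risks mislabelling your group-III isolates.

Begin by measuring blank-corrected fluorescence per OD600 in uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I. If the background is high, check an AgrA-only strain and titrate the inducer, rechecking growth and inhibitor responses. Then pilot supernatants from reference strains of all four groups, both alone and against added AIP-I. A sample that raises the signal alone but lowers it in competition shouldn't be called group I. Run the collection in both formats, treat the apparent activators as a shortlist, and confirm them in a native S. aureus reporter, with agrD sequencing to settle the group.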